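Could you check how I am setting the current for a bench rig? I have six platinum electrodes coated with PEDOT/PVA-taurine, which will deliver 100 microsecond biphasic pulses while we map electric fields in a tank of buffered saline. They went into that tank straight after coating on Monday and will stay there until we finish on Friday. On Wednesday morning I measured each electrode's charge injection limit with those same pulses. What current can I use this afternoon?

Most people would work from this morning's limits, and here that is correct. An early value becomes misleading when the coating is subsequently dried and sterilised with ethylene oxide, which can reduce injectable charge even while charge storage capacity looks steady. Your electrodes have stayed in the same saline throughout, so you need no new baseline.

For each electrode, multiply the measured limit by its geometric area and divide by 100 microseconds. Keep your charge-balanced pulses below that current, with your usual margin, and start mapping.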